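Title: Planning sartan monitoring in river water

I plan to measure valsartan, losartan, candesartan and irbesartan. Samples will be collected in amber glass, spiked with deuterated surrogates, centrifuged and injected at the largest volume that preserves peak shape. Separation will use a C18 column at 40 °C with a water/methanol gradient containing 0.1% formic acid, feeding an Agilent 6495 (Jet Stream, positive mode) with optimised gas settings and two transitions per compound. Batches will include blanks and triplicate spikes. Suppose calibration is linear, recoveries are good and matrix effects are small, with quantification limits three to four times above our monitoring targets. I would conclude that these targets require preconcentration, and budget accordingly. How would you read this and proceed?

A three- to fourfold shortfall is small enough that I want to know where signal is being lost before paying to concentrate samples. Sorption to glass or centrifuged solids seems an unlikely explanation given the good recoveries, and amber glass limits photolysis. Small matrix effects argue against serious suppression by river water. Injection volume and gas settings are already optimised, so I expect little gain there.

Those checks do not show how much of each drug becomes the precursor ion being selected. Sartans have several sites that can bind metal ions, and valsartan in particular can form sodium and potassium adducts. Methanol and glass supply traces of these metals, and formic acid alone may not prevent adduction. Any analyte leaving the source in that form is invisible to transitions from the protonated molecule. Because standards, samples and deuterated surrogates would all divide similarly, linearity, recovery and matrix effects could look excellent while much of the signal goes unrecorded. Fragmentation before the first quadrupole could hide in the same way.

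The quantification limits may therefore reflect this mobile phase more than any limit of direct injection. As a rough illustration, raising the protonated share from a quarter to three quarters would triple the signal. The actual gain could be much smaller and will differ among the four compounds, with the more basic irbesartan and losartan probably having less to recover.

I would postpone the budget decision for one short ionisation comparison. I would inject standards in full scan to inspect protonated ions, adducts and fragments, comparing the present eluent with ones containing roughly 2 mM ammonium formate or roughly 0.2 mM ammonium fluoride, the latter without formic acid, then remeasure quantification limits in river water with the best. I am fairly confident that the conclusion is premature, but unsure that all four compounds can reach target. I would budget preconcentration for those that still miss.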